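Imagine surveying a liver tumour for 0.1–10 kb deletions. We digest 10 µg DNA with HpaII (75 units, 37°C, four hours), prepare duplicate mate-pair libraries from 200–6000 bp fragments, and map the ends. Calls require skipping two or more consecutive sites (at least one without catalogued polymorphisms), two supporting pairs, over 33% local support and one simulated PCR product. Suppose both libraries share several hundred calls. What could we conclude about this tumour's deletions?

Suppose you tried to validate these calls and found the DNA intact. Both libraries agreed, the mapping was sound and every filter was passed, so the error would have to precede them all. That points to the digest, and to the assumption that a skipped site is a missing site.

HpaII does not cut CCGG when the internal CpG is methylated, and most CpGs outside islands are methylated in human DNA, roughly 70 to 80% in normal tissue. Even a hypomethylated liver tumour retains a great deal. An intact fragment running between two unmethylated sites across several methylated ones gives exactly your deletion signature. Neighbouring sites tend to share methylation, so requiring two helps little. The pattern is also reproducible and often present on most molecules, so it passes the duplicate, read-pair and 33% requirements. Polymorphism catalogues and simulated PCR consider only sequence. A few hundred such regions would explain your whole list, and the genome should offer vastly more.

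Point mutations and ordinary underdigestion are much smaller worries. Losing two adjacent sites by mutation should be rare, especially with your polymorphism filter. At 7.5 units per microgram for four hours, random missed cuts should seldom reach 33% support in clean DNA. More enzyme or time, however, will not overcome methylation.

You could therefore conclude almost nothing about the number or positions of this tumour's deletions. Most calls probably mark methylated, intact DNA, with any real deletions mixed in. Pairs mapping well beyond your 6 kb fragment limit would be the best candidates to salvage. I would repeat the digest with MspI, which cuts the same sequence regardless of internal CpG methylation, and include matched normal tissue to identify germline variants. Confirm surviving calls by PCR across the junction on undigested DNA, followed by sequencing.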